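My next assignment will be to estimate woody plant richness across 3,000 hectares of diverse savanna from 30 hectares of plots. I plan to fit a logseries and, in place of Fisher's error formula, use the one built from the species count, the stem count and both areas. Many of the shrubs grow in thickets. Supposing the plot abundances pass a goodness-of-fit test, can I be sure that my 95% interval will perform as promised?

No, I can't promise that for a real savanna, although the switch is right. Where the logseries holds exactly, a 1% sample has a true standard error roughly three to five times Fisher's, and the area-based variance repairs coverage to about 95%. The method also works for doubling the sampled area in Brazilian Atlantic Forest trees. A hundredfold jump through clumped vegetation goes beyond what has been established.

Passing the fit test won't close that gap. If regional abundances are lognormal, my estimate could be about 60% too high, and if they are geometric it could be doubled. The interval allows for neither.

For the calculation, s is species, n is stems, a = 30 and A = 3,000. I get α from s = α ln(1 + n/α), followed by ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). The variance is approximately U + (U/α − X + x)² × α/(s/α − x).

Refitting about 1,000 simulated samples will check that shortcut, though not the model. I will go ahead with S plus or minus 1.96 standard errors, widen it if the simulated spread is greater, and say explicitly that it assumes a regional logseries.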